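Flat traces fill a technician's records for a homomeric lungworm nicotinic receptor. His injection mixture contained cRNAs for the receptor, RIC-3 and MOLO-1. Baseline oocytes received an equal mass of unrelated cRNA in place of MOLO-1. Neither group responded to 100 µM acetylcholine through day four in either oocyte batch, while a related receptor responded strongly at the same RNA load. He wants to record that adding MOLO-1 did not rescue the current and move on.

An oocyte's current reflects the whole injected mixture, and it cannot be split into a sum of contributions from each helper. Write I(S) for the current when a set S of candidates is added to receptor plus RIC-3. An experiment measures D(S) = I(S) − I(baseline).

For two candidates A and B, D(A and B) need not equal D(A) + D(B). It can be near zero when both individual effects are positive, possibly through disturbed assembly or competition for translation. A silent mixture of several candidates therefore leaves each member's effect unknown.

Here S contains only MOLO-1. The measured difference is D(MOLO-1) itself, and there is no second candidate to mask it. Total RNA was matched, the positive control worked, and recording continued long enough to give slow expression a fair chance.

His plain reading follows. He should record that MOLO-1 added to RIC-3 gave no detectable rescue at this dose through day four. He can then move to the next candidate, for which NRA-2 is a reasonable choice.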